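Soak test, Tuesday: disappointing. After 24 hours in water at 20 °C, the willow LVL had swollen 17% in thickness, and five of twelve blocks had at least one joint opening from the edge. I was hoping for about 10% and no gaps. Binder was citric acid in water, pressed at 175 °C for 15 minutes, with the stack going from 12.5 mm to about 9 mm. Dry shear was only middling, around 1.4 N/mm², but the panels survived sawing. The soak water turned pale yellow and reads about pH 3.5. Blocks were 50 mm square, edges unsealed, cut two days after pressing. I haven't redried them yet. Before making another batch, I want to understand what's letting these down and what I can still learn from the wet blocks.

My best bet is incomplete cure, with springback pulling the weak joints open. Fifteen minutes at 175 °C includes warming the core, and I compressed the stack by 28%, so there's plenty to recover. The yellow, acidic water fits leaching of unreacted acid, though willow extractives could contribute.

1. While the blocks are wet, I'll weigh them, measure edges and centres, and mark the gaps. Mainly central openings suggest a cool core or trapped steam.
2. I'll split a few. Tacky, smooth faces suggest undercure, while bare patches suggest poor spread.
3. I'll dry the rest at 60 °C to constant mass, alongside unsoaked offcuts. Swelling that remains is mostly springback or gaps, and what disappears is ordinary moisture swelling.
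4. I'll heat spare dry blocks, clamped, at 180 °C for 30 minutes, then soak them beside untreated ones. Fewer gaps and less acidic water would support undercure.

Next I'll dry the coated veneers to about 5% moisture and press at 190 °C for 20 minutes, with a core thermocouple, slow release and an old recipe control. If the joints hold but swelling stays high, I'll press to 10 mm instead. If they still open, I'll vary the weighed spread. If I coated both mating faces, I'll also try just one against bare wood, since two acid-coated faces can delaminate in poplar, though that may not carry over to willow or to soaking. Edges will stay unsealed so results remain comparable.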